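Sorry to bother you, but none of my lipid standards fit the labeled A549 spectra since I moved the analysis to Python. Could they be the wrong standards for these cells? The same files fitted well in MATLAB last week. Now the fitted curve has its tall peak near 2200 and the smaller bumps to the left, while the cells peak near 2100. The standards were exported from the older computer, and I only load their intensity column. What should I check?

Your standards are probably fine, but loaded backwards. The strong C–D band belongs near 2100 cm⁻¹ with weaker bands at higher wavenumbers, and you describe its mirror image. The older computer likely exports from high to low wavenumber, which you lose by loading only intensities.

Open one standard and one cell file and compare their first and last wavenumbers.

- If they run in opposite directions, load both columns, sort with idx = np.argsort(x), and resample with np.interp(x_cell, x[idx], y[idx]). Sorting matters because np.interp silently gives wrong results on a descending axis.
- If they run the same way, look for a flip or sort in your script that affects only one dataset. Compare ranges and spacing too, since the same interpolation fixes mismatched grids.
- If the standards have no wavenumber column, recover the axis from your MATLAB script or export them again.

Crop by wavenumber after interpolating, then overlay the standards on a cell spectrum to confirm that the tall peaks line up. Simply reversing the intensities is a quick test, but can leave an offset between the grids. Finally, refit one of last week's files. The coefficients should closely match MATLAB's, and if they don't, compare baseline subtraction, normalization and fit constraints.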